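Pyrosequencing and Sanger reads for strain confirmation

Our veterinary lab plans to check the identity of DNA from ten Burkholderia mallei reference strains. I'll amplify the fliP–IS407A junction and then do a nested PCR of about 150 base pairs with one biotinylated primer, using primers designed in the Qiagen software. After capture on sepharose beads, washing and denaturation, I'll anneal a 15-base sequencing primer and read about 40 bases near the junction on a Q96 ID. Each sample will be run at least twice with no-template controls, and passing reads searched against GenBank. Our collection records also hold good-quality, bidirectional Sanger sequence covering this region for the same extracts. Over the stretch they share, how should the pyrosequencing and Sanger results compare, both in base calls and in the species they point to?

The two methods should give the same bases over their shared stretch and point to the same species. They are reading the same locus from the same extracts, and about 40 bases is comfortably within the range of the Q96 ID. The outer fliP–IS407A PCR also targets an arrangement characteristic of B. mallei, so authentic reference strains should all yield the expected product.

Could the exact primer positions undo that agreement? The amplification primers determine which fragment is captured, and the sequencing primer determines where reading begins. Moving either by a few bases changes the boundaries, but the polymerase still copies the same template. For placement to corrupt the calls, a primer would have to bind at a second site, form an extendable dimer or hairpin, or anneal too poorly to give a signal. The design software screens for these faults, and a 15-base sequencing primer is normal for a purified single strand of only about 150 bases. Such faults would also usually produce weak or mixed pyrograms that fail quality checks. They are very unlikely to produce a clean, repeatable sequence from another species.

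Identification follows from those same bases. A short read lying wholly within fliP or the insertion element may tie in GenBank with close relatives such as B. pseudomallei, but the Sanger sequence trimmed to that window would tie in exactly the same way. The junction itself supplies the species specificity.

The expected agreement therefore holds. Passing pyrosequencing reads should be identical or virtually identical to the Sanger sequence, with any rare discrepancy most likely being a miscounted homopolymer or a weak call at the end of a read. Replicates should agree, the no-template controls should give no sequence, and both methods should support B. mallei for all ten strains.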